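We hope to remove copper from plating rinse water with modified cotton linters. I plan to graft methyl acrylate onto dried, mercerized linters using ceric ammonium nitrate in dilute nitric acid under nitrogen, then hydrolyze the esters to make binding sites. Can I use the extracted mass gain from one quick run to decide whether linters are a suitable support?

A low gain from one quick run could make you reject linters when the fault lies in their preparation. With iron and persulfate, dried, mercerized citrus cellulose takes up only about 2% of its mass in grafted methyl acrylate, but over 80% if first stirred in water for a day. Whether cotton with cerium responds likewise is an open question, so try the full soak first.

Stir 0.5 g slowly in 100 mL of water for 24 h at room temperature. Then acidify, purge and graft in that suspension at your usual reagent concentrations. Keep the nitrogen, because the citrus reaction's tolerance of air cannot be assumed for another initiator. Wash with water, Soxhlet-extract with acetone for 72 h, and weigh the dry product before hydrolysis.

Once that grafts well, take four portions from one dried batch. Soak two, thoroughly disperse the others just before reaction, and graft them identically. Adopt simple dispersion if the gains match, and retain the soak if it clearly wins. Make your first judgment of the linters on soaked fiber.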